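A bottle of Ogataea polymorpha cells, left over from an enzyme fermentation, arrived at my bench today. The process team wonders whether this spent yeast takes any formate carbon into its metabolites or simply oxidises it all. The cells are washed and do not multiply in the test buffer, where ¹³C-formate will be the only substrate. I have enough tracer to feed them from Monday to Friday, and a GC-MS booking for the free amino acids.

The main harvest must go on Tuesday, about 24 hours in, while the cells are still consuming formate. Waiting until Friday could turn a weak positive into a false negative. Formate supplies a single NADH per molecule, and building it into metabolites takes both ATP and reductant. With no other fuel, the cells are likely to starve and stop assimilating. Their free amino acids keep being replaced from old, unlabelled material, so enrichment can fall however faithfully I feed them.

On Monday I will set up replicate dense suspensions with 30 mM labelled formate, and matching ones with ordinary formate. A sample at 2 hours should show where the carbon enters.

At intervals of 5 to 12 hours, I will assay what remains and bring it back to 30 mM. Each time I will work out q = (concentration just after the last feed − concentration now)/(elapsed hours × cell density). A sharp fall in q means harvesting at once, even ahead of schedule.

Every sample goes into 60% methanol at about −27 °C, quickly onto a filter, and then into hot 75% ethanol.

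For the analysis, I will correct the areas for natural isotopes, leaving the metabolite's own carbons out of the correction, and express each isotopologue as a fraction of the total. A fragment is usable only if its control is within 5% of the theoretical distribution. I will call it labelled when its M+0 fraction lies below the control by more than both the measured error and the replicate scatter. Serine and methionine come first. Label in their fragments lacking the carboxyl carbon would support direct incorporation, whereas carboxyl label alone might be recaptured ¹³CO₂.

I am borrowing this schedule from sparse evidence in glycerol-grown Komagataella phaffii, and starvation is an inference. Spent Ogataea may behave differently, so a Thursday sample will check whether its label fades.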